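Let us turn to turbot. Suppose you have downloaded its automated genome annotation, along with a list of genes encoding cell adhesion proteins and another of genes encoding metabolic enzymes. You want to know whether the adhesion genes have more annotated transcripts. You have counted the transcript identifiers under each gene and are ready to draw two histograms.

First, tabulate the whole annotation and look at where the counts end. Ensembl's Atlantic salmon annotation, release 112, stops at ten, apparently for technical reasons, so check turbot too. An abrupt stop, especially with a pile-up, suggests that the last value means "this many or more". Averaging it as exact usually shrinks differences. If you see that, label the last bin accordingly, report each list's share in it, and drop those genes from both means, which then describe only the remainder. If the tail fades smoothly, keep everything.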